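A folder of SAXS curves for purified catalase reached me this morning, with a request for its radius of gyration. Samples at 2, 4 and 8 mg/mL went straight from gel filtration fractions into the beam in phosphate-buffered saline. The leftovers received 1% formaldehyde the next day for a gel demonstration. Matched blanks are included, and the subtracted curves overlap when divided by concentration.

Formaldehyde at 1% can aggregate isolated proteins within minutes, so exposure before measurement would make me distrust the size and request gentler linking with BS³. These curves, however, were recorded a day before any fixative was added. It cannot have affected them, and I can analyse them normally.

I will plot ln I against q², fit the linear region where q times Rg stays below about 1.3, and calculate Rg as the square root of minus three times the slope. After checking the residuals, I will report the value with its uncertainty.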